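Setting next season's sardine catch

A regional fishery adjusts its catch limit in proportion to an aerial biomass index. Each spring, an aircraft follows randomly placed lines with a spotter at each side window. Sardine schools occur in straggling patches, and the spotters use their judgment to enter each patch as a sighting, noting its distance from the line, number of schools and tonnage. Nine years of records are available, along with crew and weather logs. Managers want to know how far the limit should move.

The customary analysis fits a detection function with patch size as a covariate, but this assumes that a patch means the same thing at every distance. Spotters may enter a patch beneath the aircraft as several sightings and a distant one as a single sighting. The model reads this as a loss of small, distant patches and replaces fish that were already counted. A spurious detection probability of 0.8 adds 25%. If grouping habits change between years, the error changes too, and moves the catch limit.

**Before fitting anything, plot total schools and total tonnage in equal-width distance bands.** Regrouping preserves both. Do this pooled and by year, using individual school positions where available, and plot sighting counts and schools per sighting alongside. Bootstrap transects to see whether noise or a few enormous patches could conceal a decline.

If totals fall, narrow the strip or fit a detection function, preferably to individual schools with their biomass as a covariate. If totals stay level while sightings become fewer and larger, use a strip transect over the level range:

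D = ΣB/(2wL)

Here ΣB is tonnage inside the strip, w is its half-width and L is distance searched. Bootstrap transects for intervals, and confirm that narrower strips agree.

Next, make the years comparable. Calibrate spotters from independent estimates of the same schools and from within-flight sighting counts. Fit log-link models for tonnage per sighting (gamma) and sighting counts (Tweedie, with log effort and log observer efficiency as offsets). Select weather covariates by AIC, check simulated residuals, and use random space-time interactions for sparse strata. Multiply the predictions at common conditions and sum with area weights, propagating both uncertainties.

Give managers the proportional change with its interval. The index remains relative unless surface availability and sighting probability are known, so it cannot be treated as tonnes available to catch.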